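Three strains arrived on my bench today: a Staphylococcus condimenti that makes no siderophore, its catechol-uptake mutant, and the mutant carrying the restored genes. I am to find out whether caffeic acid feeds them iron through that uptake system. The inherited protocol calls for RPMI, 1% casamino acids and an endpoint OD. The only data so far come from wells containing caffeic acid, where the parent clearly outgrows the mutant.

I cannot credit caffeic acid yet, because I might see that same gap with nothing added. Commercial casamino acids sometimes hold catechol-like material that ferries iron through this kind of transporter. Nobody has established how widespread it is, so our jar needs its own test.

Tomorrow I will leave out caffeic acid and grow washed cells in RPMI alone, with hydrolysate, with 20 µM FeCl₃, and with both. If hydrolysate favors the parent and the restored strain, and iron brings the mutant level, I have a background ligand. If iron does not help the mutant, I will look for another defect.

I would rather run the real experiment in bare RPMI, adding purified amino acids and revalidating only if iron-replete growth is too thin. I want parent and mutant both starved without ligand, both thriving on excess iron, and only the parent responding to norepinephrine.

Then I will compute each strain's blank-corrected OD with caffeic acid minus its OD without. I will answer yes if the mutation reduces that gain and the restored genes bring it back.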